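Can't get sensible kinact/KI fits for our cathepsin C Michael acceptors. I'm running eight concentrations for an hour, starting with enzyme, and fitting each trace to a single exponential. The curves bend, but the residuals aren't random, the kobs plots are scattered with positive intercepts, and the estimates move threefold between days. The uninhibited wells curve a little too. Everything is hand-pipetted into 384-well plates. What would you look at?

Start with the curvature in your uninhibited wells. The fit assumes a linear control, so substrate depletion or enzyme decay gets counted as inactivation, which could explain both the intercepts and the residuals.

Check conversion against a product standard. If it exceeds about 10%, lower the enzyme or shorten the read. You can also spike a flagging control: if fresh substrate restores the rate, it was depletion. Otherwise suspect enzyme loss, and try low-binding plates, 0.01% nonionic detergent and a fixed preactivation with fresh DTT. Include about 50 to 100 mM NaCl, since cathepsin C needs chloride, and add compounds just before starting because DTT can consume Michael acceptors.

Next comes timing. Hand-starting a 384-well plate can lose minutes of the most informative data. Start one row at a time with a multichannel, record the delay, and have everything at reader temperature. A fresh enzyme aliquot and a reference inhibitor each day will help control drift.

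Once controls are straight, refit with a baseline offset. If inhibited traces settle to a nonzero slope, include a steady-state rate and test recovery by jump dilution, as the intercept could be a real off-rate. Mild Michael acceptors may need hours to become irreversible, so compare preincubations of about 1 and 12 hours (stability permitting) against equally aged controls before calling one reversible. If kobs doesn't saturate, separate kinact and KI values will always wander. For irreversible, competitive compounds, just report kinact/KI as the slope multiplied by (1 + [S]/Km).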